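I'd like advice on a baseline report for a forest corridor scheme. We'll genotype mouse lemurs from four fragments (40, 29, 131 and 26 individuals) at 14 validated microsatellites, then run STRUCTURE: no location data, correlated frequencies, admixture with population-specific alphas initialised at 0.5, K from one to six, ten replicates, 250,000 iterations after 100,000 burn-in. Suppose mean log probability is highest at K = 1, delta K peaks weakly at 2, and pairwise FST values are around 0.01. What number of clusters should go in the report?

The fragments differ in sample size as well as location, and one supplies 131 of the 226 animals. That imbalance would not cancel across replicate runs, and it can make STRUCTURE merge small samples or split a large one. Much of the distortion, however, comes from a single shared alpha, which assumes that all clusters contribute equally. Population-specific alphas relax that assumption, so a fivefold imbalance is unlikely to conceal strong structure here. Pairwise FST, which depends little on sample size with the usual corrected estimators, also shows that even the small samples differ only slightly.

The apparent disagreement between the two criteria arises because they compare different candidates. Delta K needs a likelihood on either side of each K and is undefined at K = 1, so it must peak elsewhere even in an unstructured population. A weak peak at 2 therefore does not outweigh the highest mean log probability at 1.

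Limited power affects the wording. An FST near 0.01 is around or below what 14 microsatellites can resolve without location information, and recently isolated fragments may not yet have diverged much.

The report should give one cluster, K = 1, described as no detectable subdivision at these markers, with weak differentiation among fragments. It should include the likelihood plot and FST values, explain why the delta K peak was not adopted, and note that one cluster does not establish that lemurs currently move between fragments.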